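This method is for testing whether alloreactive T cells worsen atherosclerosis after marrow transplantation in mice. The usual comparison of allogeneic with syngeneic grafts can make a harmful response look protective. In irradiated, LDL-receptor-deficient C57BL/6 (B6) mice on a western diet, BALB/b grafts, which are MHC-matched but differ in minor antigens, can give smaller plaques than separately run B6 grafts. Yet adding donor T cells to BALB/b marrow enlarges plaques. This harm depends on the mismatch, and adding B6 T cells to B6 marrow has no detectable effect.

The gap between donors may arise because BALB/b marrow carries that strain's resistance to atherosclerosis. It could instead reflect variation between runs, or an effect of mismatch on engraftment or immune recovery.

Results differ between labs, so check the pattern in your own mice. Run both donors, with and without T cells, in one cohort, and measure plaque, cholesterol and chimerism. A difference between the marrow-only groups reveals a baseline gap, though it cannot separate donor genetics from mismatch.

For the main comparison, first try BALB/b marrow plus T cells against BALB/b marrow alone, which holds the donor constant. Use the B6 pair as the mismatch control, and credit alloreactivity only if T cells add more plaque with the mismatched donor than with the B6 donor.

One way to do this is to irradiate with 9 Gy, then inject five million marrow cells intravenously, with or without five million splenic T cells. Starting on day ten, feed a diet of 21% fat and 0.15% cholesterol for eight weeks, as standard chow yields only marginal lesions. Measure plaque in the aortic root and whole aorta, along with lipoprotein fractions. BALB/b T cells raise total and VLDL cholesterol in these recipients, so larger plaques do not prove a direct attack on the artery.

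The T-cell effect holds for early lesions in both sexes in this strain pairing. For other pairings, full MHC mismatch, Apoe-deficient recipients or advanced lesions, include a same-donor marrow-only group anyway, and run the four-group check before committing to a large study.

A direct, concurrent comparison of allogeneic and syngeneic grafts is right when you want the overall effect of graft choice, including donor strain and mismatched marrow. It is also reasonable when your marrow-only groups match, since there is then no baseline gap to mask the T-cell effect. Otherwise, default to comparing marrow with and without T cells within one donor strain, with the syngeneic pair alongside.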